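At a glance, I'd have called all the gasdermin D signal near 30 kDa the activated, pore-forming protein. But infected macrophage-like cells can produce two fragments there, only one matching that form. Different antibodies detect both, so their agreement doesn't prevent overcounting.

I'd also have trusted a smooth mass peak from dissolved organic matter. Yet it can combine ions of nearly identical mass, including halogen compounds that the formula search never considers. Both measurements leave room for alternatives that nobody has asked about.

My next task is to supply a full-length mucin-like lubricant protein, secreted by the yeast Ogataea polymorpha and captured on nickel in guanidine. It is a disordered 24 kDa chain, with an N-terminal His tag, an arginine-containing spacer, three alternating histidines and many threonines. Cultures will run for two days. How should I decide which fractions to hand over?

Picking a high, antibody-positive band would repeat both mistakes. The antibody would establish only its parentage, and its position could suit either a whole chain or a glycosylated remnant. I might deliver fragments as intact lubricant. Gasdermin has a reference lysate for comparison, whereas I need direct evidence of the ends.

For κ-casein from Pichia, O-glycans can more than make up for the length lost to proteases, and untagged fragments stick to nickel despite guanidine, probably through histidine clusters. I can only suspect that in Ogataea, but one cut in my spacer would set it up. I'll add a different tag at the C terminus, blot for both tags, and Edman-sequence the major bands, watching for mixed starts. I'll hand over fractions whose main species has the correct start and the C-terminal tag.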